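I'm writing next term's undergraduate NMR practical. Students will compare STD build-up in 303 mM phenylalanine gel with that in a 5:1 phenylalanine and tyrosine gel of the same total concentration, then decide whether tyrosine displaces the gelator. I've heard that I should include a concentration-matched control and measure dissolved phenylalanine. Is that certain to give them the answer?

It will reliably remove the concentration difference and show whether extra phenylalanine dissolves. It may not explain the lower STD, whose cause remains unsettled, so run the practical yourself before writing the marking scheme. The comparison is needed because gelator STD falls even with tyrosine, which leaves stiffness unchanged.

Prepare about 253 mM phenylalanine alone, and age all gels for 24 hours in D₂O. Have students integrate dissolved phenylalanine against a coaxial standard with a 10-second recycle delay, fit STD(t) = STDmax[1 − exp(−kt)] and compare STDmax × k.

Agreement with the new control within about 10% counts as dilution or noise. A smaller value with more phenylalanine dissolved prompts a softening test, while a smaller value without more dissolved argues against net displacement.

Supply wet-gel carbon-13 cross-polarisation magic angle spinning spectra, where broad tyrosine peaks alongside gelator-like STD support incorporation. Include powder diffraction, since tyrosine also leaves separate crystals. Then hand out rheology data and require students to use those for any claim about stiffness.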